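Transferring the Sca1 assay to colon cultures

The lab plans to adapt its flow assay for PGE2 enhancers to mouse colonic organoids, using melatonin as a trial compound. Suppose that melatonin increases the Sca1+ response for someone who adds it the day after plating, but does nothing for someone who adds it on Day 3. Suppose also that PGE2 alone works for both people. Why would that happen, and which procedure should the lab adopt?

This pattern is established in mouse small intestinal organoids. There, 500 µM melatonin enhances PGE2 after Day 1 pretreatment and not after Day 3 pretreatment, while PGE2 alone acts at either age. Melatonin likewise raises the activity of YAP, a regulator of the revival state, on Day 1 only. Bench experience is that YAP activity climbs over roughly the first 72 hours and then declines. Melatonin may be able to prolong that activity without being able to start it, or older organoids may stop sensing melatonin. Neither explanation is proven, and the timing in colon needs its own test.

1. Have one person divide a passage between Day 1 and Day 3 pretreatment. This separates age from differences in operator and starting material.

2. At each age, set up vehicle, 500 µM melatonin, 500 nM PGE2, and melatonin followed by PGE2. Separate controls are essential because the response to PGE2 alone can be stronger early.

3. Hold exposure times equal, so that earlier treatment does not also mean longer treatment. Use three independent cultures to check reproducibility.

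4. Measure the Sca1+ fraction and subtract the matching vehicle value. Score enhancement when the combination exceeds the two single effects summed. Do not substitute YAP staining, which may not track responsiveness.

5. Check viability before discarding small organoids. In small intestinal cultures, melatonin reversibly reduces growth and budding without increasing death.

6. If only one age gives enhancement, adopt that exact day. The comparison demonstrates an effect of timing and leaves its cause open. If both work, use either. If neither works, troubleshoot with small intestinal cultures dosed on Day 1.

7. Include melatonin plus PGE2 in later screens, because PGE2 alone cannot reveal a missed enhancer. Retest on Day 1 any candidate that has only had a late trial.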